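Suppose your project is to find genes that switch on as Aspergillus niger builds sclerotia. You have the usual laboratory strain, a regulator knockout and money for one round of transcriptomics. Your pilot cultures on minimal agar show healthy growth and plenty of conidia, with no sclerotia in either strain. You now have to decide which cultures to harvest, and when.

Before you sequence anything, get the parent to make the structure. Otherwise you will compare two cultures that are both skipping the process you care about. Spread around 25–100 conidia onto malt extract agar with one percent Triton X-100 by volume, and give them six days at 30°C. Expect abundant sclerotia at the colony margins. Remember that both ingredients matter, because detergent in minimal or complete medium will not do it. Confirm that your parent responds and your knockout grows adequately, then choose harvest times from those plates, keeping detergent-free controls alongside.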